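A tool trusted to reach every cell of a type often misses some, and those cells get misfiled. I met this twice in today's reading.

Mouse T-cell purification kits pull out unwanted cells by their surface markers. Immature natural killer cells lack the chosen markers, so they stay in the tube and are plated as though they were T cells.

Likewise, when the Htr3A-Cre driver is used to delete a receptor gene in mouse neurons, many labelled cells keep their receptor currents, for reasons unknown. Averaging them in dilutes the effect. Both problems show up only with an independent test of each cell.

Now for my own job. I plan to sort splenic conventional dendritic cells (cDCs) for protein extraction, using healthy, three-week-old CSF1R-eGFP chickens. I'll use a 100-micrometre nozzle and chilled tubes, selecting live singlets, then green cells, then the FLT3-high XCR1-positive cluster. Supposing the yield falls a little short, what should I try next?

I too would be relying on one signal to find an entire population, and whatever it missed would be filed as something else. My green gate corresponds to the kit's markers or the driver, and nonfluorescent cDCs to the cells that slip past. Mine would go to waste instead of contaminating the sample, so further purification wouldn't help. I might blame the tissue preparation and use more birds needlessly.

The reading can't tell me the size of the loss. In this line, about 20% of splenic cDCs are eGFP-negative or low, although they carry as much surface CSF1R as the others. Nobody knows why. So I'll remove the green gate, plot FLT3 against XCR1 for all live singlets, and collect the whole FLT3-high XCR1-positive cluster, setting the XCR1 boundary with a fluorescence-minus-one control. That should give roughly a quarter more cells. I'll look at eGFP only afterwards, to describe what I've collected.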